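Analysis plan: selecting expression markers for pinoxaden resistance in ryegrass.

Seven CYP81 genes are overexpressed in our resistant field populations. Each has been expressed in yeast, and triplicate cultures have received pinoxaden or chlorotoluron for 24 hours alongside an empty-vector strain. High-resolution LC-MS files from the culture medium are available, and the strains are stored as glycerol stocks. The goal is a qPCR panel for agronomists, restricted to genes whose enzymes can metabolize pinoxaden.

**Primary endpoint.** Panel eligibility will be assessed first from the carboxylic acid of de-esterified pinoxaden, calculated as [M+H]+ 317.186 + 29.974 = 347.160. The plant's benzylic alcohol (333.181) and the aldehyde (331.165) will be secondary endpoints. Day-long cultures can drain both into the acid, so scoring the alcohol alone could exclude useful markers.

**Positive calls.** A product must exceed the empty-vector signal and be verified by fragmentation or a standard. Small peaks will qualify. Areas will be treated as evidence of turnover and will not be used to weight markers.

**Exclusions.** Every strain without a product will be regrown for a microsomal assay. A gene will be excluded only if both formats are negative, because either can overlook activity. Chlorotoluron oxidation will establish that the enzyme is functional, but will not waive this retest. Enzymes that oxidize neither herbicide will remain unresolved. Where formats disagree, we will match doses and measure uptake.

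**Uncertainty.** The expectation of acid rests on narrow evidence, and the enzyme responsible for the later oxidations is unknown. We will sample at 1, 3 and 6 hours for transient alcohol, and feed the alcohol to empty-vector yeast to test the host's contribution.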